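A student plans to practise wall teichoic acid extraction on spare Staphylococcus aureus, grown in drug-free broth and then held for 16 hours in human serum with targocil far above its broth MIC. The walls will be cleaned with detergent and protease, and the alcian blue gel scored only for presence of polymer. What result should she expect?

Serum proteins are unlikely to confuse the gel, since the cleaning removes them.

A subtler issue is that the drug's strength is known from culture medium, which often makes organisms seem more sensitive than they are in host conditions. Indeed, in serum, targocil leaves D-alanylated polymer above broth levels even at 128 µg/ml, unlike inhibitors of the first biosynthetic step. This misleads anyone who assumes that accumulation has stopped.

It can only mislead, however, when the answer depends on quantity. These cells enter serum already coated with polymer. A perfect block would leave that in place, and a partial block would add to it. Either gives the same score, so she should extract as usual and expect a positive lane.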